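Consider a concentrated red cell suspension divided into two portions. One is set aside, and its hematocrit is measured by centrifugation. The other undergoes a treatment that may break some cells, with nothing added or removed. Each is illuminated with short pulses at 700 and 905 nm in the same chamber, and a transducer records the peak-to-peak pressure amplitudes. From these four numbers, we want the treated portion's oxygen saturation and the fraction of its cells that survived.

The natural first step is to make amplitude proportional to hemoglobin absorption. After normalizing for incident fluence and gain, write Pi = εHb(λi)·a + εHbO2(λi)·b at each wavelength, using tabulated extinction coefficients. Solving gives T = a + b, which conservation of hemoglobin suggests should stay constant.

However, pressure also depends on how light is distributed inside the sample. Lysis reduces scattering, which may weaken energy deposition near the surface. The mechanism is unsettled, so the next step is empirical: lysing a fraction f multiplies both amplitudes by roughly 1 − f.

Because the equations are linear, a and b shrink by that same factor. Relative to the untreated value T0, we obtain T/T0 ≈ 1 − f, the surviving fraction. Intact hematocrit is therefore H0·T/T0, where H0 is the reference hematocrit. In the saturation, b/T, the factor largely cancels.

Support for this proportionality is narrow, covering about 50% hematocrit and up to 30% lysis, and it tends to overstate heavier damage. Mix the reference with its own clarified lysate in known proportions, fit estimated against known f, and correct unknowns with that curve.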